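Picture a few short branches huddled together on a protein's family tree, with excellent statistical support. They may be no close kin at all. Rapidly changing lineages probably attract one another in the analysis, leaving the slow ones united by the ancestral residues that they happen to retain.

Now picture cells packed onto a filter, with those that crawl through counted as mobile. The better crawlers can lose this race, probably because they are also stickier and clump on top. In each case a bystander trait, evolutionary rate or adhesion, probably helps decide the result.

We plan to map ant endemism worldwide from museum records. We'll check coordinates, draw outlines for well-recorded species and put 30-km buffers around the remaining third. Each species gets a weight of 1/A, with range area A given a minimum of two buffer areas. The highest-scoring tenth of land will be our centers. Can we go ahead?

Ask what else could earn a high score, because whatever has most of it will be singled out. A tree may gather sequences for being slow, and a filter may favor cells for being unsticky. Our map favors ants for being barely recorded. Even with that minimum, one such ant outweighs a species covering 100,000 km² eighteenfold, and collectors' stopping places will compete with real centers.

So change the weight first. Damping near the buffer size is much too weak. Start with 1/(A + 60,000 km²), which brings eighteen down to about 2.5. That constant is a rule of thumb, so also try 0, 5,000, 15,000, 30,000 and 120,000. Take the lowest at which the little islands around collecting sites mostly vanish and the well-attested small centers still stand.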